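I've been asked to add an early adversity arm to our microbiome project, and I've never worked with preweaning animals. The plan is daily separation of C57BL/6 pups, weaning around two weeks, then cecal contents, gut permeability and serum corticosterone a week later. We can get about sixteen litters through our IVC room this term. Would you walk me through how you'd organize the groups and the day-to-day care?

I'd run eight control and eight separated litters, randomized within birth cohorts, with litter as the experimental unit. Get ethics approval and humane endpoints agreed first, and pilot two litters. I'd wean at P17, since P14 pups barely manage solid food.

Use experienced dams, count birth as P0, and standardize to about six pups at P2. Separate for three hours daily from P2 to P14, keeping littermates together on home bedding at 32 to 34°C. Controls stay with their dams until P21 or sampling. If you need to distinguish separation from weaning, use four groups, though four litters each is only a pilot.

Wean into warmed littermate groups with hydration gel, fresh floor mash made from their usual chow and a reachable, tested sipper. Weigh daily and check twice daily, calling the vet for weight loss, poor growth, dehydration, chilling or lethargy. Give controls the same mash and gel, and change gloves between cages, because diet and cross-contamination can swamp microbiome effects.

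On mash, resting corticosterone may barely rise, so power the study on a gut outcome. Feeding only nutritionally incomplete recovery gel can raise it, possibly through malnutrition, but would confound your microbiome data.

Sample everyone at P24, balancing sexes. Use separate littermates for corticosterone and permeability, since gavage raises corticosterone. Collect morning blood within three minutes of touching the cage, and snap freeze cecal contents. For permeability, 4 kDa FITC-dextran at 400 to 600 mg/kg with blood at four hours is typical, with only a brief fast. Expect to lose a few litters, so breed spares if space allows.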